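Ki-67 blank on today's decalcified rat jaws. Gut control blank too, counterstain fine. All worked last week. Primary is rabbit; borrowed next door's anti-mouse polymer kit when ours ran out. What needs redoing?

The borrowed kit is almost certainly the cause, because an anti-mouse polymer won't detect a rabbit primary. The blank gut control fits that and points away from decalcification. You only need to redo the staining, and can probably reuse today's slides.

1. Check that the kit is mouse-only, then get an anti-rabbit HRP polymer suitable for rat tissue. A biotinylated anti-rabbit secondary with ABC also works.
2. If the slides are mounted, soak off the coverslips in xylene and rehydrate to buffer. The haematoxylin can stay.
3. Skip repeat retrieval initially, since it has already been done and more heat can lift jaw sections.
4. Block and reapply the Ki-67 antibody at your usual dilution, then follow with the anti-rabbit polymer (typically 30 minutes), fresh DAB and a light counterstain. Slides still in buffer can go straight to the correct polymer.

Try the gut and one jaw first, alongside a fresh gut section. Crypt nuclei should be strongly positive. If only the fresh section works, stain new jaw sections. If both guts stay blank, mix a drop of polymer with working DAB, which should brown quickly. If it does, try a fresh aliquot of primary and new retrieval buffer.

For a labelling index compared with last week's batch, use fresh sections, as restaining can shift weak nuclei across your threshold.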